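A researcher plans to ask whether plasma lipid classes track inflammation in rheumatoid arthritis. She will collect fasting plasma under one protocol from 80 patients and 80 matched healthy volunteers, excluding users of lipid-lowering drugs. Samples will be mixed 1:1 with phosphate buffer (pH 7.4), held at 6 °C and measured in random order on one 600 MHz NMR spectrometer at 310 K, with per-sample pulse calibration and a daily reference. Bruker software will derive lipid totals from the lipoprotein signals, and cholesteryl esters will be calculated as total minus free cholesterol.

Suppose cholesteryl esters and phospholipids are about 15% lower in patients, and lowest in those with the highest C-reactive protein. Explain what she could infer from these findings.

Let's begin with what is measured. The spectrometer records signals from intact lipoproteins, and a calibrated model converts them into lipid totals. We might therefore get different absolute concentrations from another platform. But both groups share one instrument, preparation and model, in random order. A proportional bias cancels in their ratio, and a constant offset changes the percentage somewhat without creating a difference or a trend with C-reactive protein.

To be misled, we would need an error that follows disease. Inflammation does remodel lipoproteins, for example by loading HDL with serum amyloid A, which could affect the fit. That is more troubling for fine subfractions than for totals supported by strong lipid signals, and it is unlikely to manufacture a 15% fall in both classes.

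What about the subtraction? Roughly 70% of plasma cholesterol is esterified, so we aren't taking a small difference between nearly equal numbers. Free cholesterol would have to be overestimated by roughly a third, in patients alone, to explain the result. That is improbable.

So we can infer that lipoprotein cholesteryl esters and phospholipids are about 15% lower in these patients and track inversely with inflammation, consistent with the recognized lipid lowering in active rheumatoid arthritis. Because both classes travel mainly in LDL and HDL, they may reflect one shared fall in particles, which she can examine in the same NMR output. She should report NMR-derived concentrations and an association, since the design doesn't establish causation or imply lower cardiovascular risk.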